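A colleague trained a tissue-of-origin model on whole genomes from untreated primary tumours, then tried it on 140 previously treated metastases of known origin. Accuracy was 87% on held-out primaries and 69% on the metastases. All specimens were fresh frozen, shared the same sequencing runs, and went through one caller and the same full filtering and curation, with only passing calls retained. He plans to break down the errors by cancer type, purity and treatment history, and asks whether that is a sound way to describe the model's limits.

The plan is sound, and he should proceed with it.

A fall of this size would call for a different first move if a model trained on curated mutations had been given another pipeline's unfiltered output. One context-specific false substitution can then account for most of the loss, and removing it alone is a revealing test. His two groups, however, share their preparation, sequencing, calling and curation, and neither contains failed calls. There is no gap between filtered and unfiltered inputs to explain, so the tumours themselves are the sensible place to look.

1. Check that each metastasis has a reliable origin label that the model was trained to predict. An origin missing from training cannot be assigned correctly.
2. With the model unchanged, make a confusion matrix for each group. Report the fraction correct for every cancer type, with counts and confidence intervals.
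3. Reweight the primary results to the mix of types among the metastases. Multiply each type's accuracy in primaries by its proportion among metastases, then add the products. This shows how much of the fall is expected simply from having more difficult types.
4. Within types, compare purity and mutation count between correct and incorrect predictions. Samples with little tumour content can yield too few detected mutations to classify well.
5. Compare errors by previous therapy where numbers permit. Some treatments, including platinum drugs, leave real mutations that a model trained on untreated disease may handle poorly.
6. Check any apparent explanation in further metastases before presenting it as established.

His report should give performance on primaries and metastases separately. It should also note that the subgroups are small, and that this design cannot cleanly separate treatment from metastatic spread, because all the metastases were treated.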